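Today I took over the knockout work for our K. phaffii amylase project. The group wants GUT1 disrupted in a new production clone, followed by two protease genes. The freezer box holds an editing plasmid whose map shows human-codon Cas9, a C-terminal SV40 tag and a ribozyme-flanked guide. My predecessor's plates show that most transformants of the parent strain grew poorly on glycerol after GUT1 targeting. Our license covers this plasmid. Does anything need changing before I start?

The usual move is to reuse the working plasmid's design, and that can go wrong when MAD7 is put in place of Cas9. In this yeast, the inherited SV40 nuclear localization signal can leave MAD7 more than tenfold less effective than the host's Set7 signal would. For that conversion, I would compare both signals across several coding sequences.

But my map says Cas9, and nobody is asking me to replace it. SV40 works with Cas9 in K. phaffii, and the old plates show that this exact protein edits the parent strain. I'll use the nuclease cassette as it stands.

First, I'll verify the plasmid by sequencing, since I didn't make the stock. I'll keep its GUT1 guide and design at least two guides early in each protease gene, using ordinary Cas9 target rules, because any single guide might fail.

Second, I'll transform the production clone with the GUT1 plasmid. A no-DNA control will check selection, and a guide-free plasmid will give me a reference for colony yield and normal growth.

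Third, I'll patch about fifty randomly chosen transformants onto glucose and glycerol. The fraction growing well only on glucose estimates the disruption frequency.

Fourth, I'll move to the proteases and genotype an initial batch for each, since success at GUT1 promises little about other loci. For a frequency p, I need ln(0.05)/ln(1−p) colonies, rounded up, for a 95% chance of at least one hit. If p is one half, that means five colonies.

Fifth, I'll streak candidates to single colonies and sequence their targets. Cas9 sometimes leaves in-frame changes that preserve function, so I'll keep clones with frameshifts.

Finally, I'll cure the plasmid and freeze the confirmed strains. Today's order needs only guide oligos and genotyping primers.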